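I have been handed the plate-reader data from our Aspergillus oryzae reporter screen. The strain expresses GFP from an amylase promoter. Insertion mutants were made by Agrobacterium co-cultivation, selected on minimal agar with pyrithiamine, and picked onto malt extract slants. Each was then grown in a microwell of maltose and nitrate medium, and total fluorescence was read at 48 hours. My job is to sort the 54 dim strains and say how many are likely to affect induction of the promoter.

What catches my eye is that these strains never had to grow alone on minimal medium until they reached the wells. On the selection plates they sat among untransformed hyphae and bacteria, which may have fed them, and malt extract supplied their needs afterward. An auxotroph could have come all this way, and a nearly empty well is dim. The feeding explanation is unproven, but I can test the strains directly.

Would a few survivors matter? Their share of hits is f × p / h, with f their frequency in the collection, p their chance of reading dim, and h the hit rate. Here p is close to one. If f were 0.3% and h were 1.5%, they would fill a fifth of my list. So I need to do the following.

1. I will take each hit through a single spore on rich agar, check that it is free of bacteria, and wash its spores to limit carryover.
2. I will spot equal numbers, well apart and with the parent included, on rich agar, drug-free selection agar and screening agar. After a week I will score diameter and density. This comparison matters most.
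3. I will try sucrose, glycerol, ethanol and acetate as sole carbon sources.
4. I will call strains that thrive only on rich agar candidate auxotrophs. Weakness everywhere suggests a general defect, and failure on certain carbon sources suggests a utilization defect.
5. I will give candidates amino acids, vitamins and nucleobases, pooled and then singly, and try ammonium in place of nitrate. Poor growth alone could also mean a peroxisome defect.
6. I will measure biomass under the well conditions and see whether supplements bring back both growth and fluorescence.

Then I can report counts by class. Dim strains with normal biomass will be my induction candidates, pending complementation or independent deletion.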